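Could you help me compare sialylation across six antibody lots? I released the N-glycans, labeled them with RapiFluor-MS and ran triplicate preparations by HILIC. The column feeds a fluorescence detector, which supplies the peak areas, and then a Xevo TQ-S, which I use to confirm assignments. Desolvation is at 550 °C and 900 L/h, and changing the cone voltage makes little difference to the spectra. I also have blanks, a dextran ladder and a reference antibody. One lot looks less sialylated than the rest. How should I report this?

Use ordinary fluorescence area normalization and keep your source settings.

Desolvation heat and gas can distort a glycoform profile when abundances come from ion signals, because sialic acid lost in the source lowers the parent's measured area. Your areas are recorded in the fluorescence cell, before the glycans reach the source. Nothing that happens in the spray can change them, so source optimization would not improve this comparison.

1. Confirm that the reference antibody meets your usual limits for retention, resolution and glycan percentages. Inspect the blanks for interfering peaks, and check that the largest sample peak is within the detector's linear range.

2. Convert retention times to glucose units with the dextran ladder. Assign each peak using its glucose units and intact mass together.

3. Integrate every fluorescence trace with the same baseline rules and the same set of peaks. Report unresolved glycans as a combined peak.

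4. Calculate each percentage as 100 times the peak area divided by the total glycan area. Each glycan carries one fluorophore, so individual response factors are not normally needed.

5. Add the percentages of the sialylated peaks within each preparation. Give the mean and standard deviation of the three preparations for every lot.

6. Compare the lots with your established acceptance range, and report the low lot's difference from the others with a confidence interval. Use the independent preparations as your replicates.

7. Review the preparation records to confirm that the low lot was handled like the others, as you would for any unusual result.

If the controls pass and the gap exceeds preparation variability, report that lot as less sialylated. Its culture, purification and storage records are the next place to look for an explanation.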